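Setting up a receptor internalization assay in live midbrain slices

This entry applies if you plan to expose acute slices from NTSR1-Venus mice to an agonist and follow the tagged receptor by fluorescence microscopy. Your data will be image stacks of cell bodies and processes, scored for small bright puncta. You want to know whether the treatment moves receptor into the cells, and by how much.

What to expect: Unstimulated slices show internal puncta as well as membrane fluorescence. Anyone anticipating the smooth appearance of cultured hippocampal neurons may misread these as a response. They might reflect peptide released by slicing, other effects of cutting, or the receptor's normal distribution.

What to do: Measure every slice against itself, and make antagonist recovery your first attempt at preparation.

1. Prepare 250 μm slices and recover them for 30 minutes at 33 °C in cutting solution.

2. Store them in cutting solution containing 1 μM SR48692, taking each out only when you are ready to image it.

3. Record a two-photon stack in imaging solution with no drug. Puncta will still be visible after the antagonist, and their number is the reference for that slice.

4. Introduce 10 μM PD149163 and repeat the stack at 15, 30, 45 and 60 minutes. At this concentration, puncta form throughout somata and processes despite residual antagonist.

5. Follow untreated and antagonist-only slices over the same period.

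6. Count vesicle-sized puncta with constant criteria and report the change from the reference stack. Expect a rise above controls by around 30 minutes.

7. Before the next run, exchange agonist-exposed components. Wash antagonist-exposed ones with 70% ethanol and then water.

Whether to keep step 2: Pretreatment may improve the response, but it has not been shown to outperform ordinary recovery. Carryover could also skew early time points or responses to low doses. Run a pilot, particularly if you change the agonist or its concentration. Allocate slices from each animal to recovery with or without SR48692, stimulate both sets, and count coded images from before and after. Make step 2 routine if the response is consistently greater, or if the baseline falls while the response stays as quick and as large. In any other case, delete that step's antagonist from your protocol.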